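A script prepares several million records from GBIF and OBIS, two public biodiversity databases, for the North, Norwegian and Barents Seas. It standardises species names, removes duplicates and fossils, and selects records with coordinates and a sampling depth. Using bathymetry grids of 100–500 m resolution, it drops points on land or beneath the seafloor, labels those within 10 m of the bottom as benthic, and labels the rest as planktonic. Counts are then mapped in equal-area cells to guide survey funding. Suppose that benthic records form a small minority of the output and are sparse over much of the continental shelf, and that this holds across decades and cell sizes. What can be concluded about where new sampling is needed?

Sparse benthic counts indicate sparse sampling only if real seabed records survive the script and receive the right label. Name standardisation and fossil removal should cause little distortion among living organisms, and duplicate removal mostly discards copies shared between the databases. Cell size and historical changes in effort could create patchiness, but the stability of the pattern argues against those explanations.

The depth requirement is more consequential. Grab, dredge and trawl records often omit sampling depth or store water depth in another field, because the gear already implies the bottom. Such records disappear before classification, regardless of how thoroughly the area was surveyed.

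The comparison with bathymetry then acts unevenly. A true bottom sample lies exactly on the boundary used for rejection. Its recorded depth and the grid depth will differ through tides, rounding, positional error and relief within a cell. If those errors are roughly symmetric, about half of all bottom samples will fall beneath the modelled seafloor and be deleted, even when the errors are tiny, although analyses disagree on whether actual losses are this large. Others will appear more than 10 m above it and become planktonic. With an error standard deviation of 10 m, about 50% would be dropped, 16% mislabelled and only 34% retained as benthic. Flat shelf areas should suffer less mislabelling, but they still suffer the deletion. Plankton samples well above the bottom escape both effects. Because the same rules apply to every decade and cell size, a consistent pattern offers no protection against this bias. Plankton records may also be truly more numerous, which would not itself show that benthic coverage is inadequate.

The map cannot yet establish where new sampling is needed. Substantial undercounting is very likely, although some gaps may be real. Before allocating funds, rebuild the benthic layer using taxon habitat, life stage and gear, retaining records with missing or moderately excessive depths. Then check the remaining gaps against national seabed monitoring holdings, and prioritise those that persist.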